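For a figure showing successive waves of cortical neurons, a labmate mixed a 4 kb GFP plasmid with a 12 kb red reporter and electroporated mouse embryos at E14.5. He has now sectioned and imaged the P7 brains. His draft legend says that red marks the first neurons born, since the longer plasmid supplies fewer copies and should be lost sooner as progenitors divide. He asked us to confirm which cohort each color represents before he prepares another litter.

Assign the cohorts by how readily each plasmid moves through tissue, which means reversing his legend. The large red plasmid should favor later-born neurons near the pia. The small green one should label those too, plus an earlier-born fringe below them.

His copy-number argument assumes that both plasmids enter the same cells. It appears instead that small, supercoiled DNA gets beyond the ventricular surface to older, departing cells. Slower DNA mostly stays with surface progenitors, whose offspring later overtake those cells.

For the next litter, he should retain the size gap, because it creates the stagger. Matching length and supercoiling would favor co-expression. He should examine undigested samples on a gel for relaxed DNA and work with chilled stocks. Mixing 1 µg/µL green with 3 µg/µL red equalizes copy number at the limit of roughly 4 µg/µL while preserving the bias.

If red is faint or he wants distinct colors, he can use a small Cre-switchable two-color reporter at about 2 µg/µL with a larger Cre plasmid at about 15–25 ng/µL. Switched neurons will tend to sit higher. Each Cre stock needs titrating toward equal color counts, with doses compared between hemispheres. Around 150 ng/µL can erase the unswitched color and weaken the other.

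He should then measure each cell body's depth below the pia and calculate one difference between populations per animal. Absolute depths depend too much on embryonic stage and field strength. The bands should overlap within layers 2/3, their centers a few tens of micrometers apart.

Two controls complete the figure. Reporters of equal size should coincide, and after a fluorophore swap the deep fringe should still follow the small plasmid. Since the mechanism is inferred and few brains support the estimate, he should treat this litter as a pilot.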